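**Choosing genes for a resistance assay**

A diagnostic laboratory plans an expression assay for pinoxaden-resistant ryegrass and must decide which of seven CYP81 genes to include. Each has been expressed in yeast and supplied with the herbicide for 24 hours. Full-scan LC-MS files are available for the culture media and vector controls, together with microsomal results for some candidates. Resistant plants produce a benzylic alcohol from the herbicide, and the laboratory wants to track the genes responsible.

A day-long culture reveals the products that accumulate, which may lie beyond the one an enzyme first makes. A benzylic alcohol interconverts with its aldehyde, but oxidation to the acid is effectively permanent. Despite yeast's reductases, no alcohol may remain detectable, and selecting genes by that peak could exclude useful markers.

For CYP81s given pinoxaden, expect the acid and proceed as follows.

1. Allow for ester hydrolysis by starting from [M+H]+ 317.186.
2. Extract the acid at 347.160, along with the alcohol at 333.181 and aldehyde at 331.165. Inspect even faint peaks.
3. Retain candidates whose product exceeds the vector control and is confirmed by fragmentation or a standard, even if their microsomes were negative.
4. Check enzyme function with tralkoxydim, but reject a candidate as inactive only after testing pinoxaden in both cells and microsomes. Each can miss activity.

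Do not rank catalytic efficiency by culture peak area, since specific activities require microsomes with quantified P450. The expectation of acid has a narrow experimental basis, so check other strains or incubation times with a time course.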